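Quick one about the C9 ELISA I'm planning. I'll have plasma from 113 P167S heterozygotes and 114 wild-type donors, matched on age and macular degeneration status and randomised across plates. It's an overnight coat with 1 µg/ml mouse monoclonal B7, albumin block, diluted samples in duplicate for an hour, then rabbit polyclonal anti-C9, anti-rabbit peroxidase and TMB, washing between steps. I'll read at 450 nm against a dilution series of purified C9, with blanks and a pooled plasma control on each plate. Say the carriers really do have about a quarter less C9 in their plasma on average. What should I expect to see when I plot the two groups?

Let's sketch the true concentrations first. As rough figures, we can put wild-type donors at 60 µg/ml and carriers at 45. C9 varies considerably between people and rises with inflammation, so a standard deviation of around 15 µg/ml is a reasonable guess. Our group difference is then about one standard deviation.

Now we ask whether the assay would preserve it. The substitution could alter B7 binding, or change epitope exposure through the variant's tendency to polymerise. Weaker capture would exaggerate the deficit, while hiding it would require the variant to read substantially too high. If carriers had a normal allele's worth of wild-type protein, the remaining variant would have to give about twice the signal per molecule to erase the gap. Nothing here suggests that, most single substitutions leave a given epitope intact, and polyclonal detection should barely notice. Comparing dilution curves of purified variant and wild type would check it.

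We could also flatten the difference by saturating the capture antibody, since plasma contains far more C9 than the plate can bind. However, we are diluting the samples and running standards, so we just need a pilot dilution, probably in the thousands, that puts readings on the steep part of the curve. We then plot interpolated concentrations, because a quarter less protein need not give a quarter less absorbance.

We should see two broad, overlapping clouds, probably with tails towards high values, and the carrier cloud centred at about 75% of the wild-type level. With these group sizes, the standard error of the difference is roughly 2 µg/ml against a gap of 15, so the shift should be clear. Plenty of individual carriers will still exceed some wild-type donors, so the groups will differ convincingly without C9 level identifying anyone's genotype.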